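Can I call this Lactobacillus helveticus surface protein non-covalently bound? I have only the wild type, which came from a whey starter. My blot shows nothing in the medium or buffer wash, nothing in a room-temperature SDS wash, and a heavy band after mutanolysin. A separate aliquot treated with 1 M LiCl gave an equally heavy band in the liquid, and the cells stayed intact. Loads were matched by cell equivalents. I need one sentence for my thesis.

Yes, you can. These experiments become ambiguous when a protein resists every wash and appears only once the wall is digested. Bonded, trapped and very tightly bound proteins can all behave that way, so a covalent claim would then need a sortase-null strain, a motif mutant or chemical evidence.

Your protein came off intact cells in LiCl. That treatment disrupts non-covalent interactions and does not cut a bond to peptidoglycan, so you have positive evidence for the ordinary reading. The blank buffer lane shows that handling alone did not release it, and the similar strength of the salt and digest bands suggests that salt recovered the bulk of it.

The empty SDS lane is no contradiction, since detergent and salt extract different proteins. The mutanolysin band is expected too, because that aliquot still carried the protein when its wall was dissolved.

You need no mutant for this conclusion. Write, "The protein was released from intact cells by 1 M LiCl, indicating non-covalent association with the cell surface."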